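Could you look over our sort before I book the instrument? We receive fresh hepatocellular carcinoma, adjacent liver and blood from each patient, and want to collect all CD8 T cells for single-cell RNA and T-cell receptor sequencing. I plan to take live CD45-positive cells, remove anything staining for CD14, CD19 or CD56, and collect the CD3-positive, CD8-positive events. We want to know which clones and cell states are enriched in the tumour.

The most important change is to stop excluding CD14. Genuine CD8 T cells in liver can carry this protein, apparently transferred from myeloid cells. They often make up just under a tenth of the population, sometimes nearly half, and can be around three times as frequent in tumour as in adjacent tissue. They are enriched for residency markers and strong cytokine production, so your sort would remove those states unequally from the tissues you are comparing. Sequencing cannot recover cells sent to waste.

1. Put CD14 alone in a channel with little spillover spread. Block Fc receptors, and use an Fc-silenced recombinant antibody if available.
2. Dump CD19, adding CD66b if you wish. Keep CD56-positive T cells. Do not substitute HLA-DR, CD36, TLR2 or TLR4, which the same T cells carry.
3. Gate lymphocytes by scatter, followed by strict singlets and live, CD45-positive, dump-negative, CD3-positive, CD8-positive cells. Exclude CD4 if there is room. Scatter and CD3 take care of myeloid cells.
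4. Now display CD14 and set its boundary with a fluorescence-minus-one control. Collect the whole CD8 gate, using index sorting if you work in plates. If you collect the subsets separately, record their original proportions.
5. Check that CD14-positive events resemble the remaining CD8 cells in size, CD45 and T-cell receptor staining. Imaging cytometry helps rule out attached monocytes, and paired blood should have very few such events.
6. Report the total and both subsets for each tissue. The CD14-positive fraction in freshly stained cells is the share that a CD14 dump would have discarded.

Do not reject these cells for lacking CD14 RNA, because acquired protein needs no transcript.

Not every lab finds them in such numbers, and some transfer during processing remains possible. Measure the fraction in your own specimens, noting patient age, digestion method and any freezing.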